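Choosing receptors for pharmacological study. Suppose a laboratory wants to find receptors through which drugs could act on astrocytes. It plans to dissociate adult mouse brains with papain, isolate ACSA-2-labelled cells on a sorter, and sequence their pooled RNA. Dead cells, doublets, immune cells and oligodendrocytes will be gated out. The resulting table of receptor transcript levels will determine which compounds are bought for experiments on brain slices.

A receptor can enter this table without being made by astrocytes. Collecting ACSA-2-intermediate events increases both neuronal and endothelial markers despite the stated gates, and the fragility of adult neurons does not prevent it.

Divide the positive events into intermediate and high populations, and sequence only the latter. This reduces both signals without abolishing them. The size of the reduction is not established, so inspect each library for Tubb3 and Syt1, and for Pecam1 and Tie1, alongside Aqp4. Choose compounds from high-only profiles in which both unwanted marker sets are low and astrocyte markers are strong.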